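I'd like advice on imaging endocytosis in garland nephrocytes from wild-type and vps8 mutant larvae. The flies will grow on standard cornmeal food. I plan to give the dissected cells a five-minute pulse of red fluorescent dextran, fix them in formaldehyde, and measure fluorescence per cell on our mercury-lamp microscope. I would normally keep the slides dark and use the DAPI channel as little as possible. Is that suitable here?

Yes, keep your usual routine. Deliberate UV has a place when fixed garland cells come from silver-fed larvae, whose inclusions can be yellowish and seem to brown with brief exposure before brightfield photography. Your larvae eat ordinary food, so they have no silver inclusions, and your signal is fluorescence, which extra illumination could bleach. Store the slides in the dark, find cells with dim transmitted light, and record the dextran channel first, using identical, non-saturating settings for both genotypes. Subtract background and compare fluorescence per cell, keeping UV to a minimum.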